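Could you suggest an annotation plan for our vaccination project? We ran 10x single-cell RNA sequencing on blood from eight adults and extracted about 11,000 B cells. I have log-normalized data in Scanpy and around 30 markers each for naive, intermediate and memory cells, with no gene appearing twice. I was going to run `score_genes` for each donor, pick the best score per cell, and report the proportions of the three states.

The most important change is to replace `score_genes` with Adjusted Neighborhood Scoring. Strong B cell markers often land in Scanpy's top expression bin, where their controls may be much more or less abundant than they are. Each signature gets a different head start, so one can win in all three states despite your having no overlap.

Merge the donors' B cells first, because separate runs change the controls and amplify batch differences. Sort genes by average expression, and drop any marker among the 50 highest. Lengthen any list that becomes too short.

Working on one signature at a time, delete its members from the sorted genes and compute a 100-gene rolling average of the means. Each marker's controls are the window closest to its own mean. A cell's score is marker expression minus mean control expression, averaged across the signature. Now pick the best score and tabulate by donor.

Before reporting, verify that every signature averages roughly zero, and plot the scores within independently identified groups. If one wins everywhere, suspect a remaining offset. Your labels will still depend on which cells you included.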